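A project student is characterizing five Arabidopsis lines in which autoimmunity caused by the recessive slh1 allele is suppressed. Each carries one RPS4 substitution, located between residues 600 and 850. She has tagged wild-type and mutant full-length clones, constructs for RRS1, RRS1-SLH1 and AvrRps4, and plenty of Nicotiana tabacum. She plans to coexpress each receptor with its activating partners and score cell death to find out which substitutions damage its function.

Question 1. Does her plan need an additional type of receptor construct?

No, it does not. An extra construct is needed for substitutions in the TIR domain, where an overexpressed receptor pair can hide a defect that the autoactive fragment reveals when expressed alone. In RPS4, that fragment covers residues 1–250. Her changes all lie far beyond it, so a fragment cut from any of her mutants would be identical to wild type. She should proceed with the full-length proteins.

Question 2. How should she carry out the experiment?

She should first coinfiltrate each mutant with RRS1-SLH1, omitting wild-type RRS1 because it suppresses the autoactive partner. In separate patches, she should combine each mutant with RRS1 and AvrRps4. Every leaf needs the corresponding mixture with wild-type RPS4 as a positive control and with GFP in place of RPS4 as a negative control. She should collect tissue from spare patches for immunoblots before any collapse, then score death once the positive controls have responded, at around three days. She should repeat the whole experiment on independent plants.

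Question 3. What can she conclude, and how can she confirm it?

A mutant that accumulates normally but repeatedly causes less death is impaired. If its protein is scarce, she should report poor accumulation, since a signaling defect cannot be inferred from that patch. A mutant that behaves like wild type has no defect detectable in this assay, and genetics can settle whether it caused suppression. For that, she crosses the suppressor line to an rrs1 knockout and to a knockout of both RRS1 and RPS4. The first cross supplies working RPS4, whereas the second does not. Stunted progeny with active defense genes from the first, together with healthy progeny from the second, show that the RPS4 mutation is responsible.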